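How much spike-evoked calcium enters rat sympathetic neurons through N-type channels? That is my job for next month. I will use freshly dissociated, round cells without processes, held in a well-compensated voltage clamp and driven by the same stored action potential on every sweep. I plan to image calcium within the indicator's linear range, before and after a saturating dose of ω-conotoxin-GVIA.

Subtraction becomes unreliable when a blocker alters the spike, as N-type block does in proximal apical dendrites of mouse layer-5 neurons. Reports differ from lab to lab, so freely firing cells would need a local waveform check.

My amplifier, though, imposes the waveform on a compact cell. The unblocked channels see identical voltage throughout, and this blocker is selective. I will calculate (before − after)/before, allow for rundown using vehicle recordings, and report the decrease as the approximate N-type share.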